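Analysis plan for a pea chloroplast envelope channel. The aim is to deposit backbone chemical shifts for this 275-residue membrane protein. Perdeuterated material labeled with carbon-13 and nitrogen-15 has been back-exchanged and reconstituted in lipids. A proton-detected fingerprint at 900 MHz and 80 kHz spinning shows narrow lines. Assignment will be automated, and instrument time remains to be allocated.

Standard assignment data arise by reading carbon shifts out through amide peaks, so coincident amides can blur which carbons belong together. At this length, the six conventional 3D spectra may assign just a quarter of residues. We will therefore schedule 4D (H)COCANH and (H)(CO)CACONH alongside them from the outset. If sensitivity tests discourage 4D acquisition, we will use the nitrogen-linking 3D pair, (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Either could about double coverage, while more spectra may add little. Because supporting evidence is sparse, we will check the gains with peak-list subsets before verifying and finishing manually.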